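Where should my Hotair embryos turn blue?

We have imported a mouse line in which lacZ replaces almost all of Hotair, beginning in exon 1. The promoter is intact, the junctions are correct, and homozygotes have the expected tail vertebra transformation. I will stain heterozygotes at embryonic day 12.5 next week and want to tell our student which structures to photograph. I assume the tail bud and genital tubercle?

Expect little or no specific staining. That pattern belongs to the smaller Hotair replacement starting in exon 2. Your design matches the near-complete one, which alters the vertebrae but fails as a reporter, so the promoter, junctions and phenotype guarantee nothing. Confirm your breakpoints, then stain about five heterozygotes for up to 24 hours with wild-type littermates and a proven lacZ line. If that line stains and stage-matched wild types contain the RNA while your heterozygotes stay blank, keep your mice for phenotyping and map expression by in situ hybridization or an exon 2 allele.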